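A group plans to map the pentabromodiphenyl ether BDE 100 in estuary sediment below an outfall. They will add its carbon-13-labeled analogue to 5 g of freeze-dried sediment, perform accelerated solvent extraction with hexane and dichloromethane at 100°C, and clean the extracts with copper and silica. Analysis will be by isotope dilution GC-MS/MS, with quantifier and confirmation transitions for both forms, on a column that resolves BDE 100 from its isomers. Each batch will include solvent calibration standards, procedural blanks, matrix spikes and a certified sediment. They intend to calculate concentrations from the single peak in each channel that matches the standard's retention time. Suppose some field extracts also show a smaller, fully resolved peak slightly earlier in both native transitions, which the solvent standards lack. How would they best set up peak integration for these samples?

A peak in both native transitions probably belongs to something closely related to BDE 100, and sediment below an outfall can easily contain other pentabrominated congeners. They share its mass and fragmentation, and a solvent standard need not contain them. Still, the earlier peak would matter to the calculation if it were BDE 100 that had been altered during preparation or split during injection.

The labelled analogue lets me judge that. It goes in before extraction and experiences the same hot solvent, copper, silica and inlet as the native compound. Any reaction or matrix-induced splitting should therefore produce a corresponding early peak in the labelled transitions, yet the extra peak is described only in the native ones. BDE 100 is also stable under these ordinary preparation conditions, and even if some were lost, proportional loss of the label would preserve the ratio. Anything transformed in the estuary before sampling is now a different compound and does not belong on this map.

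Could heavier congeners be losing bromine during analysis? That could generate unlabelled pentabrominated products, including some BDE 100. However, extraction at 100°C is mild for these compounds, and a substantial contribution should bias the certified sediment high if it contains similar precursors. A small neighbouring peak in some field samples gives me little reason to suspect it. The procedural blanks already cover laboratory contamination, and full resolution means that the neighbour contributes no area to the target.

Summing the peaks would increase the native area with no matching increase in the label. Concentrations would be overstated only at sites containing the other compound, which could create a false spatial pattern. I cannot identify that compound from two transitions, but I can be quite sure that it should be excluded.

The group should integrate as intended, taking only the peak at the BDE 100 retention time in each channel. The window should be anchored to the labelled analogue and be narrow enough to leave the earlier peak out. No further method development is needed.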